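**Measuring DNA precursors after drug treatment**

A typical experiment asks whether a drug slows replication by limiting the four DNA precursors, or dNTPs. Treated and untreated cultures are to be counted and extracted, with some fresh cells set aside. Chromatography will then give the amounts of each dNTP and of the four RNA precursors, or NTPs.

Raw amounts can mislead. In *Sulfolobus solfataricus*, hydroxyurea lowers them and viability, yet dATP, dGTP and dTTP double or triple relative to NTPs. Ratios can mislead too, since methyl methanesulfonate can double major NTPs in human cancer lines. Laboratories disagree on which dNTPs rise, so examine your own cultures. Count intact cells by dye exclusion and calculate NTPs per intact cell. If these stay level, divide each dNTP by summed NTPs. Otherwise, compare dNTPs per intact cell. Pursue restricted supply when any dNTP drops markedly per intact cell.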